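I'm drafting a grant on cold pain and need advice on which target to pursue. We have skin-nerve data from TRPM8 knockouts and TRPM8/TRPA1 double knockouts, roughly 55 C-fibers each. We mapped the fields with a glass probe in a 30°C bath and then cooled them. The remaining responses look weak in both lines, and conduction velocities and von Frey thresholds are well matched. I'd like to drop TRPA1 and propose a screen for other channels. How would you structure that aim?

Make the screen conditional on one further experiment. Samples of this size can overlook a class comprising up to about 5% of fibers. If a few powerful cold responders depend on TRPA1, both lines would still look weak in your data. Such fibers can have ordinary mechanical thresholds and conduction velocities, so your matching cannot exclude them.

Search both lines and wild types with cold itself. Warm the bath to 33–35°C, since 30°C may hide fibers that activate near that temperature, and increase the flow. For each filament, guide a 1 cm³ ice cube just above the corium, avoiding contact. When firing starts briskly and stops after withdrawal, ring the spot, confirm a single unit and let it rewarm. Cool to about 7°C over 60 seconds, then test touch.

Allow at least 100 filaments per knockout and report positives over filaments tested. Reserve the probed units for prevalence, and collect some at the warmer baseline for comparison.

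If strong responders appear only where TRPA1 remains, keep it as a candidate. The counts will be merely suggestive, so check with an antagonist.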